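An inactive chemical twin is supposed to show how much of a drug's effect is mere background. Yet in some leukaemia cell lines the twin PIR3.5 kills more cells than the real inhibitor, IPA-3. Nobody knows why, and subtracting its toll gives nonsense.

Fly researchers silence neurons with tetanus toxin and use a disabled version as the control. That version can weaken larval attraction to pheromones too, possibly through indirect toxicity, so the full deficit is understated. Both controls were chosen for what they lack, and both do something anyway.

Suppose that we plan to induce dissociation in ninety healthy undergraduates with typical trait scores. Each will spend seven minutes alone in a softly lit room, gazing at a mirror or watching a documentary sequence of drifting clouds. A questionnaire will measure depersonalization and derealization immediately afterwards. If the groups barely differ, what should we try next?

This comparator was also picked for an absence, that of a face, with nothing to show what it does by itself. When both conditions push the same way, subtraction removes the shared effect. The clouds are the counterpart of the chemical twin and the disabled toxin, although the mechanisms differ. We might blame a perfectly serviceable mirror procedure, and waste months lengthening it or warning volunteers of facial illusions.

Change the control first. Passively watching neutral nature footage alone in dim light makes average and high dissociators feel more detached from themselves and their surroundings. Rerun with controls reading a factual article, perhaps on art history, for seven minutes in the same setting, and retain the clouds as a third arm. Take ratings before as well as after. Detachment should rise with mirror and clouds and move little with reading, though evidence for reading is limited. Because readers still become absorbed, keep absorption out of the detachment score.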